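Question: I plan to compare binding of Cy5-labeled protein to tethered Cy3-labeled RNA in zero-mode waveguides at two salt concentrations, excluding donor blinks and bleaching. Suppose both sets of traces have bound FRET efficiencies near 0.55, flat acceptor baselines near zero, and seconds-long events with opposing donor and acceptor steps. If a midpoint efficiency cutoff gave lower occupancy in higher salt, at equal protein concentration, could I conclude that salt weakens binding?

Best answer: You have a labeled molecule close to a lot of surface, and surfaces can accumulate enough material through weak contacts to imitate specific binding. In waveguides, adsorbed protein can add a wandering acceptor signal while the donor holds steady, carrying unbound frames over an efficiency cutoff. A salt effect on adsorption could then be mistaken for an effect on the complex.

That requires stray acceptor signal in the traces, however. In the ones you describe, the baseline is flat and near zero at both salt concentrations, and the acceptor rises when the donor falls.

So yes, that result would support weaker binding in higher salt. Put the cutoff midway between the two states, near 0.28, and compare the fractions of bound frames as planned.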